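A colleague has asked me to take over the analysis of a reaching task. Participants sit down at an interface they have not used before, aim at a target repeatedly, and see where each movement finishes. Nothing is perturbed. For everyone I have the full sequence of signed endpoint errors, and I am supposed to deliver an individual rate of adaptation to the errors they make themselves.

Before estimating any slope, I have to separate each person's stable trials from those spent learning the interface. Initial errors tend to be big and in a common direction, so leaving them in would lower the rate and make it reflect acquisition.

I can let the data place the boundary. Beginning with the ten final errors, I estimate a bisquare-weighted mean and its 95% interval width, which is twice t(0.975, n−1) times the standard error. I then grow the window toward trial one, refitting after every addition. Whichever window pins down the mean most tightly is my steady state. Simply taking the last thirty could also avoid the learning, but may waste usable trials.

Next I robustly regress e[t+1] − e[t] on e[t] within it, including an intercept, and write down the negated slope, its interval and the window.

The evidence for this boundary rule is mostly from simulation, so I will inspect each window for flat, near-zero errors and try a later start. Shuffling its errors gives me a baseline, as pure independent noise scores about one.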